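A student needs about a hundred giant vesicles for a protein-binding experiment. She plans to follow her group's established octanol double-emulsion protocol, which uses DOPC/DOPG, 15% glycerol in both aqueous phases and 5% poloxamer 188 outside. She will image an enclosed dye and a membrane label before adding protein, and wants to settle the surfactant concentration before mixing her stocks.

She should use the protocol's 5% poloxamer.

**Question 1. When would that concentration be a concern, and does the concern apply here?**

In glycerol-free preparations, vesicles can burst as octanol pulls away at 5%. Findings differ among labs, so anyone using such a preparation should compare their usual level with 0.1% w/v. Her solutions contain glycerol, and the customary 5% works in recipes that do. She has no need for that comparison.

**Question 2. Would lowering it anyway be a useful precaution?**

No. She would be altering an established protocol with no failure to correct. Low poloxamer also has its own drawback, since oil separation can stall at 0.1% and leave caps attached for days.

**Question 3. Which objects should she use for the binding measurement?**

During her planned imaging, she should pick vesicles that contain dye and show no oil pocket, because capped ones can be just as bright inside. She should mix the stocks as written, find her hundred vesicles and add the protein.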